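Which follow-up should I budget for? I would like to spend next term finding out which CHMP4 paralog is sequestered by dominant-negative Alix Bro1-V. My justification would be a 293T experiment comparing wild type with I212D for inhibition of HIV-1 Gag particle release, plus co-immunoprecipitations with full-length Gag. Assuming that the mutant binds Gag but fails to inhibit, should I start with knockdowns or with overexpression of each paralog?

Before funding either, test your exact wild-type and mutant fragments against full-length Gag and Gag missing p6 or NC, with inputs and expression matched. Wild type should bind each.

Your project assumes that I212D removes only CHMP4 binding, but either of two Gag contacts could sustain your control. The mutant's full-length binding is no more than anecdotal, and it loses p6-deleted Gag by visual reading of blots. If yours loses a version that wild type keeps, treat the release result as confounded and hold off on the paralog project.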